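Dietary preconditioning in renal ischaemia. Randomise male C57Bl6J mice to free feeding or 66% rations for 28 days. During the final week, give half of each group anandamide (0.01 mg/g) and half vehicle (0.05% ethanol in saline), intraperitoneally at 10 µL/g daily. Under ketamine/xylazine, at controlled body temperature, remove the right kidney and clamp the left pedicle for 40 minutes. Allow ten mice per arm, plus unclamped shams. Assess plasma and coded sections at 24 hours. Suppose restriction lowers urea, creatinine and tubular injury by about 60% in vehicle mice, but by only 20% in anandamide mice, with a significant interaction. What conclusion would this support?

The question is whether the benefit of restriction depends on anandamide treatment, and the interaction tests this directly. All four arms share the injections, anaesthetic, temperature control and clamp time. Restriction can alter urea and creatinine through protein intake and muscle mass, but the coded sections show the same pattern, so the differences reflect kidney injury.

The formulation deserves a thought. The dose is 10 mg/kg in 10 mL/kg, which requires 1 mg/mL, or roughly 3 mM. Anandamide is an oily lipid, and in nearly pure saline much of that would be dispersed or stuck to the tube and syringe. The mice may therefore receive less than intended. Could this create the result? Poor delivery would make the anandamide arms resemble the vehicle arms, shrinking the interaction, and both diets receive the same preparation. It would make a negative result hard to interpret, but here it mainly leaves the effective dose uncertain.

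The percentages should be read alongside the four group means. If both freely fed arms score about 100 for injury, restricted mice score about 40 with vehicle and 80 with anandamide, so roughly two-thirds of the protection is lost. If the gap instead narrows because anandamide improves the freely fed mice, the two treatments have overlapping benefits. Neither pattern alone establishes that restriction works by changing the animal's own anandamide, which was not measured.

The result supports the conclusion that anandamide treatment substantially reduces the advantage that dietary restriction gives male mice against renal ischaemia-reperfusion injury at 24 hours. Provided the freely fed arms are similar, anandamide blunts the protection from dietary preconditioning.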